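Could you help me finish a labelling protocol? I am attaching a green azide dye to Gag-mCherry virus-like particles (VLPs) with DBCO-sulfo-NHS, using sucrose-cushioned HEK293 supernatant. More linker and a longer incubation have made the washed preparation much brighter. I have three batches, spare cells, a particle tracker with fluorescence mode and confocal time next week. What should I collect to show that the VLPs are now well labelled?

Spend the week testing whether extracellular vesicles account for the brightness. They share your VLPs' origin and pellet, yet can take almost the entire label. Even after a large gain in bulk signal, only a few percent of VLPs may be visibly labelled.

Start mock transfections today, on your production schedule. Avoid substituting overgrown spare cells, whose vesicles may bind considerably more dye.

Meanwhile, track each batch by mCherry and scattering. The vesicle fraction is f = 1 − mCherry count/total count. Measure dyes per particle, M, after subtracting a control lacking DBCO.

Next, react the mock vesicles identically, at your batches' vesicle concentration, to get their load, E. If E is close to M/f, vesicles suffice to explain everything. Estimate the VLP load as (M − fE)/(1 − f), carrying through replicate errors.

That estimate assumes comparable vesicles, so check it on the confocal. Report the share of mCherry spots with a green peak within about 200 nm, remembering that faint labelling may be missed. If both tests implicate vesicles, use them as your carrier or try genetic display.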